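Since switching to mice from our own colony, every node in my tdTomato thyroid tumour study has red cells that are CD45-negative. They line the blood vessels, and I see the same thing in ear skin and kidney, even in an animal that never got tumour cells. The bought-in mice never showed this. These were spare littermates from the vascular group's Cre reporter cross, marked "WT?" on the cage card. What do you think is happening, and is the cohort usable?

Your "WT?" mice almost certainly carry both an endothelial Cre and a tdTomato reporter, so the red cells are their own endothelium. The vessel lining pattern fits, and the uninjected animal rules out tumour spread as its source. Even an inducible CreER can label cells without tamoxifen when paired with a sensitive reporter such as Ai14.

To confirm it:

- Ask the vascular group for the parents' genotypes and any tamoxifen history, then genotype every animal for Cre and the reporter. Fresh ear punches under a fluorescence microscope give you a quick first screen.
- Stain a node from the uninjected mouse for CD31 or the nuclear endothelial marker ERG, using far-red detection. The red cells should be positive. Add LYVE1 on an adjacent section, since labelled sinus lymphatics could mimic early metastases.

The cohort is probably usable, but red fluorescence alone no longer identifies tumour. Primary calliper measurements and H&E histology remain informative, whereas whole-node fluorescence, red-only flow counts and tdTomato PCR are compromised.

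I would rescore the nodes blind, requiring tumour cells to be tdTomato-positive, negative for CD31 and CD45, and positive for an independent marker. PAX8 or TTF-1 with pan-cytokeratin is a good starting point, but test them on your primaries because poorly differentiated thyroid lines can lose them. If your line is human, a human-specific mitochondrial antibody is simpler. Set thresholds on the uninjected mouse, and avoid subtracting a fixed background because nodal vessels expand as tumours grow.

Analyse these animals separately from the bought-in mice. Their genetic background may differ and, if immunocompetent, they may tolerate tdTomato better, which could change growth and metastasis. If nodal spread is your main endpoint, treat this cohort as supporting data and repeat the key comparison.

For that repeat, return to the supplier's mice or use littermates confirmed to lack the reporter and, ideally, Cre. Keep the existing sections, as the labelled vessels could be useful for studying vascular invasion.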